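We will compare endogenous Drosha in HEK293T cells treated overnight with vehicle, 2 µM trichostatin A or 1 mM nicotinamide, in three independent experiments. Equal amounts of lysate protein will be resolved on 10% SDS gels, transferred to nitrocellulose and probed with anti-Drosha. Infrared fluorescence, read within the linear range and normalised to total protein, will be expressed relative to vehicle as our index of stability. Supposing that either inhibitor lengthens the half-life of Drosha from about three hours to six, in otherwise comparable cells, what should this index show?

The index should rise to roughly 1.8 for an inhibitor that doubles the half-life, with vehicle set at 1.

The amount of Drosha at steady state is its synthesis rate divided by its rate constant for loss. Doubling the half-life halves that constant, so the protein heads towards twice its starting level. It gets there at a pace set by the new half-life, closing half of the remaining gap every six hours. If the inhibitor acts promptly, we expect about 1.5 at 6 hours, 1.75 at 12 hours and 1.85 at 16 hours. Dilution by cell growth, if it is not already included in those half-lives, would trim the overnight value to roughly 1.7.

Deacetylase inhibitors, particularly trichostatin A, also alter transcription, so could a change in Drosha mRNA upset this prediction? It would have to change the rate at which Drosha is made, and the case we are considering is one of otherwise comparable cells, in which synthesis is the same. The longer half-life then produces the rise by itself. Extra synthesis would matter for the reverse argument, if we tried to infer an unknown half-life from band intensity alone, but here the half-life is given.

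The measurement suits a change of this size. Infrared signal within the linear range is proportional to the amount of Drosha, and total protein normalisation corrects for loading without relying on a single housekeeping protein. We will quantify the full-length band at about 160 kDa, divide each treated value by the vehicle value from the same blot, and show all three experiments with their geometric mean, testing the log ratios against zero.

An inhibitor that has the supposed effect should therefore give a band a little under twice as strong as vehicle, while one that leaves Drosha unaffected should stay near 1.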